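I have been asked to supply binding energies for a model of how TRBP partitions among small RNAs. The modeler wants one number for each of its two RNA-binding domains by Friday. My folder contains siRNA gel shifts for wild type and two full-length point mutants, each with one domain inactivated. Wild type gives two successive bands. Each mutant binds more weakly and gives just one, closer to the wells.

Why would an equally heavy protein run slower? Inactivating a domain may promote multimerization, so I cannot assume those single bands are 1:1. Their Kd values could carry assembly effects into the model.

I will size each variant's complexes by gel filtration at three or more protein concentrations across its transition, alongside RNA alone and protein alone. Growing mass would suggest multimers. I will supply ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only where stoichiometries match. Otherwise, the modeler gets apparent constants with sizes until I can measure verified monomeric domains.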